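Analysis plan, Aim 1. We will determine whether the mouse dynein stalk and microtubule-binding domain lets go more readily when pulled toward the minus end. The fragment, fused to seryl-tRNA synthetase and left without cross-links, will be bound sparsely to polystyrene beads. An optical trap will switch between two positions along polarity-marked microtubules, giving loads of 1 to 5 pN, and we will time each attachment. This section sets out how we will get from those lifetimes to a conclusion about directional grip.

Lifetimes from trap jumps will not suffice. This construct releases faster forward than backward under jumps, but shows no detectable asymmetry under slow ramps. Each preparation will therefore be measured both ways.

For ramps, we will fix the trap at about 0.025 pN/nm and sweep the stage in both directions at 225 nm/s, nominally 5.6 pN/s. Only attachments beginning at zero force will count. Linear fits to the final 200 ms before rupture will give the actual loading rate r(F). Above 0.5 pN, we will compute k(F) = r(F)p(F)/S(F), where p is the probability density of rupture forces and S is the fraction still bound at F.

The primary analysis will overlay jump and ramp rates, by direction, at forces well sampled by both. Because ramps break this bond near 1 pN, we will collect extra jumps at our lowest loads. Inadequate overlap will be recorded as undecided. If the rates agree, we will use jumps within that range. If they differ, we will present both and call the asymmetry protocol dependent.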